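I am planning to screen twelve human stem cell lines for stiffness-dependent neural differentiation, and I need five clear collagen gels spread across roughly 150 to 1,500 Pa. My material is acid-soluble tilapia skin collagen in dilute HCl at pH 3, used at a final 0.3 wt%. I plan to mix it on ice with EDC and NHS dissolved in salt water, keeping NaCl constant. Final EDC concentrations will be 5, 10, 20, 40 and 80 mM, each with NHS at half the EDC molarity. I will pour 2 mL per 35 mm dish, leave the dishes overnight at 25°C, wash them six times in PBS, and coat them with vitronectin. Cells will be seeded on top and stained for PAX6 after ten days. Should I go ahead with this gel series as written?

Your series assumes that more EDC gives a stiffer gel. That expectation, and the customary NHS ratio, come mainly from crosslinking preformed collagen scaffolds near pH 5 to 6. You are asking the same chemistry to build a network from dilute, acidic, unbuffered collagen.

Several parts look sound. Acid suppresses fibril formation, which favors clarity, and constant NaCl removes one source of variation. Tilapia collagen should remain helical at 25°C, and crosslinking should improve its stability. Six washes with time for diffusion should clear soluble reagents, while vitronectin supplies attachment sites.

The dose range is harder to defend. At 3 g/L and roughly 100 g per mole of residues, you have 3/100 = 0.03 M, or 30 mM, residues. About 12% carry carboxyls and 3.5% carry amines, giving 30 × 0.12 = 3.6 mM and 30 × 0.035 ≈ 1 mM. Even your lowest EDC dose exceeds both. That does not prove saturation, because at pH 3 amines are protonated and much of the EDC hydrolyzes, but it means that dose cannot predict modulus.

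NHS also rises from 5/2 = 2.5 to 80/2 = 40 mM, so pH, ionic strength and reaction rate may all shift together. The upper mixtures could set during pouring, turn cloudy, or spend their amines on links within molecules, making stiffness plateau or even fall. At the other end, lightly crosslinked gels could soften at 37°C, which is around or above this collagen's melting temperature. Nothing in your plan excludes either risk, and PAX6 staining would not distinguish a flat stiffness series from unresponsive cells.

I would therefore not start the twelve-line screen as written. First cast a cell-free pilot of your five EDC levels, both at your ratio and with NHS fixed at a low level such as 10 mM. Measure modulus and clarity after washing and coating, and again after ten days in medium at 37°C, then choose five recipes from that curve.

I expect usable clear gels within that pilot, but I am fairly confident that the original five will not span 150 to 1,500 Pa in useful steps. Which end will miss is much less certain.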